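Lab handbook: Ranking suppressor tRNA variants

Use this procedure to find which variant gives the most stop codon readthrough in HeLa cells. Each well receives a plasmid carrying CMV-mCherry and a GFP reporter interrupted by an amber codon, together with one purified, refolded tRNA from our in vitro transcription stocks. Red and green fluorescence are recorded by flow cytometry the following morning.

1. Confirm where the tRNA is made. When cells must transcribe it by Pol III from a plasmid that also bears a strong Pol II cassette, far fewer may show readthrough even though the marker looks healthy. Our tRNA arrives as finished RNA, so that interference cannot occur, and mCherry can stay where it is.
2. Give every well the same amount of plasmid and the same molar amount of tRNA, so that dose does not decide the ranking.
3. Include untransfected cells and single-color controls, which set the gates and compensation.
4. Include a well without suppressor to measure background readthrough, and one with uninterrupted GFP to define full expression.
5. Gate on live, single, red cells, because only cells that received the reporter can respond. Record the green percentage and the green-to-red ratio, which describe how many respond and how strongly.
6. Subtract the background ratio, normalize to uninterrupted GFP and rank the variants across independent transfections, since delivery varies from day to day. The usual cell numbers are sufficient.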